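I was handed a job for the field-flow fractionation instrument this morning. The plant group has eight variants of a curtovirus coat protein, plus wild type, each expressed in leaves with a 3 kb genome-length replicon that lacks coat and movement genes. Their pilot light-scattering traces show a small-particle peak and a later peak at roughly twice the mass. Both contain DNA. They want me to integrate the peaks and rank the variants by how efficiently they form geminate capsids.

What could be in that later peak? A geminate has 110 subunits in two fused shells. But with full-length DNA I can also get doubles, two distinct isometric shells probably held together by the DNA. Their size and mass would be close enough that I cannot assume they separate. A variant with no working interface could therefore top my ranking. A density gradient would not settle it, as that mostly measures protein relative to DNA.

I need to see the junctions, so I will label the peak "paired particles" and book the electron microscope.

First, I will confirm that wild type and variants were expressed and purified alike. Doubles appear to break easily, and fractionation might split them, so I will stain unfractionated aliquots under identical conditions.

Second comes the measurement that the ranking rests on. I will fix criteria on wild type and then score coded images. Only a pair divided by a straight line across its full width goes under G. Two rounded outlines lacking that line go under D, isolated shells go under I, and ambiguous objects get a separate tally.

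Third, I will rank by G/(G + D + I) and also give G/(G + D), which tells me how many of the pairs are real geminates. Where none of n particles qualifies, I will quote a 95% upper limit near 3/n, or 1% if I score 300.

Fourth, I will compare 2D class averages with a known geminate structure, which is also a useful check on a counting scheme that has not been validated. Any 3D confirmation may take cryo-EM, because elongated particles tend to lie flat in stain.

Would half-length DNA help? For a begomovirus I would try it, but curtovirus protein may give nothing recoverable, so it would be informative only if wild type made geminates.

If the control shows geminates and a variant shows only doubles and singles, I will report that variant as interface-defective, however large its second peak.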